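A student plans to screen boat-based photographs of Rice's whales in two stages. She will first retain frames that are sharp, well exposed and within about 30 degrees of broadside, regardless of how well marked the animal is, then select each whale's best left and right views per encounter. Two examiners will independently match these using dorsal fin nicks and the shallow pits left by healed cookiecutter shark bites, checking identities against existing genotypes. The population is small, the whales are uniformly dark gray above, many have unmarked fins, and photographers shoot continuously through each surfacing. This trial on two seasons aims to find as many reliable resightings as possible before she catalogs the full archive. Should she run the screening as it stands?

For this to work, the screen has to keep the frames that show identifying marks, and the matches have to be trustworthy. Independent examiners and genotypes give her a good check on false matches. Judging quality regardless of markings avoids admitting poor pictures just because the animal is distinctive, and keeping left and right views respects the fact that scars differ between sides.

What she's assuming is that the best photograph of a whale is also the best record of its marks. For fin nicks that holds, because they're part of the outline, and a sharp broadside view shows them well. But many of these fins are unmarked, so those animals will depend on the pits.

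What makes a shallow pit visible on uniformly dark skin? With little color contrast, it's mostly shadow or a break in the reflection from the wet surface. Both depend on the angles between sun, skin and camera, which change as the whale rolls through a surfacing. A pit could be obvious in one frame and invisible a moment later. An evenly lit broadside picture might show apparently smooth skin, while an oblique or partly glaring one reveals the pattern.

So the first stage could reject the informative frames, and the second could discard those that remain. Even choosing the best view by its marks wouldn't fully help, since different patches of back emerge and catch the light at different moments. Continuous shooting means she probably has those complementary views already.

Would her checks rescue this? Both examiners would see the same reduced set, so they could agree perfectly and miss the same whales. Genotypes could expose some missed matches among sampled animals, but wouldn't recover the others. I can't say how many she'd lose, but the loss would fall on whales with no other identifier, and in a small population each resighting counts.

I'd change the screen before running it. She should keep the best broadside views as fin references, then go through each full surfacing sequence, including frames that fail the angle or exposure rule, and retain every sharp frame that adds visible marks. The examiners should match those sets, with the genotype check as planned.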